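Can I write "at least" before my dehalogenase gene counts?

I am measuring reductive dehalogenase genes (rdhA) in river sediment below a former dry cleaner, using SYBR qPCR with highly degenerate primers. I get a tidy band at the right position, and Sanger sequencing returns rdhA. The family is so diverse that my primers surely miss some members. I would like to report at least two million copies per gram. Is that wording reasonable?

Your signal arises when a mixture of primers meets thousands of genomes and SYBR lights up whatever gets copied. That can include many unrelated genes. Those of similar length share your band, and each may be too rare to disturb the Sanger trace. Your number could therefore be too high, so drop "at least".

Measure uncontaminated sediment from the same river, then deep-sequence products from high, low and background samples. Put adapters on every primer and keep the original proportions. Merge and filter the reads, cluster at about 97% identity, and search a general nucleotide database. Start with 70% identity and coverage against known rdhA, then confirm candidates through their annotations and a reference tree.

Multiply each count by its fraction of target reads, with and without unresolved reads counted as target. This is a sensitivity check only, because library preparation changes proportions. If the fraction is low or the excess over background vanishes, redesign around confirmed local sequences and retest.

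Meanwhile, write "apparent copies, possibly inflated by non-specific amplification". Avoid "at most" too, since extraction losses and missed variants lower the count.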